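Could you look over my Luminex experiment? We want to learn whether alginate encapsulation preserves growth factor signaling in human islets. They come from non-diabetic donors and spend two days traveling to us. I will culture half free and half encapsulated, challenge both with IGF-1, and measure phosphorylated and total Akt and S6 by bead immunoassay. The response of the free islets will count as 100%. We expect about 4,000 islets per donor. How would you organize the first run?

What catches my eye is that your 100% reference is human tissue that has spent two days in transit. Such islets often respond poorly to IGF-1 despite a healthy donor, in part because mTOR/S6K1 stays active and impairs IRS coupling to Akt. You could end up dividing by a response near zero, and raising the ligand dose is unlikely to bypass the defect. Use the first run to establish a response in free islets with mTOR damped.

1. Give them one night at 37°C in CMRL-1066 containing 10% serum and roughly 5 mM glucose.
2. Transfer handpicked sets of 150 into 1 mL of that medium, retaining the serum and avoiding lithium.
3. Assign sets to vehicle, to 100 ng/mL IGF-1, and to the mTOR-lowering sensitizer MSDC-0160 at 10, 20 and 50 µM, each with and without IGF-1.
4. Pretreat an additional combination set with LY294002, which should prevent a PI3K-dependent rise.
5. Stop after 90 minutes at 37°C with a cold wash. Sonicate in kit-compatible lysis buffer supplemented with protease and phosphatase inhibitors.
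6. Read Thr308 and Ser473, by blot if your panel lacks either. Normalize each to total Akt and then to the donor's vehicle.
7. Choose the lowest sensitizer concentration whose combination clearly surpasses vehicle and IGF-1 alone at both sites. If S6 Ser235/236 over total S6 hasn't fallen, reexamine the dosing.

This approach has a small evidence base and may not carry over to every lab. Repeat it with further donors, and reserve one set for starvation followed by a short IGF-1 exposure. A reproducible response to ligand alone would let you keep your original design.

Otherwise, apply vehicle, each single agent and the chosen combination to both free and encapsulated islets. Describe the outcome as signaling capacity with feedback relieved, and remember that alginate may slow delivery of either agent.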